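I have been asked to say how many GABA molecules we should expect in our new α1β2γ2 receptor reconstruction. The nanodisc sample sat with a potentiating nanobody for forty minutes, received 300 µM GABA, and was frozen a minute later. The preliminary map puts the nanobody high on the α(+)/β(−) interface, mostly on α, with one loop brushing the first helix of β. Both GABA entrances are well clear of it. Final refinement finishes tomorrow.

The concentration suggests two, but the nanobody had forty minutes alone with the receptor. A potentiator favors the agonist-bound shape, so it could have shut a pocket before there was any GABA to enter. Which one? The β subunit it brushes carries loop C, the pocket lid, on its opposite face, and tilting that subunit could lower the lid from a distance.

My prediction is therefore one GABA, at the uncontacted β, with the contacted β's pocket closed but empty. The evidence for this effect is thin, so I need to test it.

Tomorrow I will take the map refined without symmetry, contour it for strong GABA at the uncontacted site, and inspect the other at that level, checking that its side chains are equally clear. I will measure lid closure separately against agonist-bound and antagonist-bound references, since a shut lid cannot prove occupancy.

I will also request matched grids with GABA added first. If the site fills only then, blocked entry is supported. If it is empty both ways, I will look into competition, negative cooperativity and local resolution.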